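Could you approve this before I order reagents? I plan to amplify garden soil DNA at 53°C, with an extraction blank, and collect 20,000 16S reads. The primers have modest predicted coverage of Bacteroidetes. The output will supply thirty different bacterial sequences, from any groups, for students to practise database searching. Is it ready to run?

You are copying a mixture, and whenever its members are recovered unequally, the output misstates their proportions. Draft bacterial genomes built from short unpaired reads can show a similar pattern, losing many transfer RNA genes because repeats assemble badly. In soil PCR, the shift can even oppose the coverage prediction, so your Bacteroidetes may come out high or low.

For that to mislead you, however, some conclusion must rest on abundance or absence. You need only thirty different sequences, and a student can search with one from a favoured phylum just as well as with any other. Calibration against qPCR would change no decision. Run it as written, apply your normal quality and chimera filters, and hand out thirty distinct sequences.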